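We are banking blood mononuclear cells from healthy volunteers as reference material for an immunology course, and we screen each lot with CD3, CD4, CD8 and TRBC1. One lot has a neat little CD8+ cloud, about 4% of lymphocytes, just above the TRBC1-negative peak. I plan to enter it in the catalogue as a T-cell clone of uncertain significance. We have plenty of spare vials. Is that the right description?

Samples stained for TRBC1 without TRBC2 often show a dim subset that is only a staining artefact, including samples from people with no T-cell malignancy. Your cloud therefore cannot justify that label, however neat it looks. Small CD8+ clones do occur in otherwise well people, so you cannot dismiss it either. How often such clouds hide one is unknown.

For now, enter "TRBC1-dim subset, 4% of lymphocytes, possible artefact, indeterminate for clonality."

Then thaw a vial and put both TRBC antibodies in one tube, along with your other markers and TCRγδ, CD2, CD5 and CD7. Drop the γδ cells and isolate the suspect population without using either TRBC channel. Drawing around the cloud itself would guarantee uniform staining.

With 200 or more events in that gate, calculate TRBC2-positive events divided by TRBC1-positive events. Restriction means a result under 0.18 or over 5.7, and your other lots can help you check those cutoffs. The remaining T-cells should split clearly in two. If surface CD3 or TRBC stays faint, repeat the stain cytoplasmically. Catalogue a clone only if you demonstrate restriction.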